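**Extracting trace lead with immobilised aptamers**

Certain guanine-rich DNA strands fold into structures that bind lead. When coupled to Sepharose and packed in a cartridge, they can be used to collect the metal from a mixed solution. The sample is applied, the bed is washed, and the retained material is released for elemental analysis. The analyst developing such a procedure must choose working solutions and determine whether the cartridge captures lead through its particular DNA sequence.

The loading medium matters most. Keeping salts low seems sensible because it minimises competition, but it leaves the backbone and support free to bind divalent metals indiscriminately. Lead recovery is then high even on unrelated DNA. Magnesium chloride suppresses this background, probably by occupying those sites, although the mechanism is not established.

For a 30 mg bed, work as follows.

1. Prepare 5 mM MgCl₂ at pH 6.0 and chill it to 4 °C. Added buffers or salts can restore the background and must be tested.
2. Set up a parallel cartridge bearing poly-T or alternating guanine and thymine. Scrambled aptamers make poor controls because neighbouring guanines remain.
3. Condition both beds with 5 mL of cold medium to clear storage solution and EDTA.
4. Apply 1 mL of cold sample in that medium. It is unbuffered, so verify the pH after adding acidic standards.
5. Wash with 5 mL of cold medium. Smaller volumes narrow the gap between aptamer and control.
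6. Elute at room temperature using three 250 µL portions of 1 mM EDTA at pH 6.0, holding each in the bed for seven minutes. Continuous flow requires several times as much eluent.
7. Determine all metals in the flow-through, wash and eluate. Percentage recovery equals 100 × concentration × fraction volume / mass loaded.

At loads of a few tens of nanograms, expect about 80% of the lead in the aptamer eluate and about 10% in the control eluate. Cadmium, cobalt, nickel and zinc should each fall below roughly 15%. A high control calls for a longer wash or another look at the medium. Establish capacity by raising the load until recovery drops, typically at a few hundred nanograms.

Copper binds both sorbents and emerges with lead. Whether uncooled loading and washing lose lead is unknown, so compare fractions at both temperatures before abandoning cooling. The evidence extends only to a couple of lead aptamers on Sepharose. For other targets or supports, screen media against both competing ions and control DNA.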